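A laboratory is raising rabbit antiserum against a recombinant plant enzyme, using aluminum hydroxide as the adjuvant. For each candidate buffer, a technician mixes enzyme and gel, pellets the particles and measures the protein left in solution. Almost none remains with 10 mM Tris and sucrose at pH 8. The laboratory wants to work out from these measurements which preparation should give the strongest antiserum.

Ordinarily one maximizes the bound fraction, f = 1 − free/total, but this quantity records only where the protein sits before injection.

The antibody response also depends on the particles carrying it. These are charged, and dissolved ions screen their repulsion according to the ionic strength, I = ½Σcz², with c the concentration and z the charge of each ion.

At pH 8, Tris is about half protonated, so with its chloride I ≈ ½(5 + 5) = 5 mM. Sucrose adds zero. Including 140 mM NaCl gives about 145 mM.

Thus f can stay near one while ionic strength changes thirtyfold, and the assay cannot distinguish those preparations. Yet the low-salt one may immunize far less well. Evidence for this is sparse, and salt-induced aggregation remains an unproven explanation.

It follows that salt must be set deliberately and potency measured directly. Start at 140 mM NaCl after adding the gel, recheck binding and epitopes, and keep handling uniform. Choose by rabbit titers at constant aluminum over three antigen doses spanning a hundredfold range, retaining the low-salt preparation to test the effect.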